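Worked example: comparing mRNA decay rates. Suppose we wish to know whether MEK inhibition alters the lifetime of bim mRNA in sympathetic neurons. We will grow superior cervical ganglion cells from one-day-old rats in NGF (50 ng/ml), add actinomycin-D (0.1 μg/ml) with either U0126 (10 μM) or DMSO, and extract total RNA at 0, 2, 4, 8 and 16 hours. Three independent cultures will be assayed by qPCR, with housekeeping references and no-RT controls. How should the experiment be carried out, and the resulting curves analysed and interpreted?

With transcription blocked, the fall in bim mRNA reports its decay, so a shallower curve in U0126 would mean that MEK activity normally shortens the transcript's life. Matching curves would mean no detectable effect on stability.

Divide each culture among both treatments and all time points, keeping NGF present and DMSO equal. Treat the RNA with DNase, reverse transcribe equal amounts, and confirm that the no-RT controls are negative. Normalise bim to long-lived references whose Ct values change little over the chase, and express each value relative to time zero.

For each culture and treatment, plot the natural logarithm of the fraction remaining against time. The slope is −k, and the half-life is ln(2)/k. Fit the range over which decay is approximately linear on this plot. Compare the three pairs of rate constants, treating cultures as the replicates, and report the half-life ratio with its confidence interval. For illustration, rates of 0.17 and 0.087 per hour give half-lives of about four and eight hours.

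Could actinomycin-D interfere with U0126 and make the curves match falsely? It would have to prevent the inhibitor from reaching or inhibiting MEK. However, actinomycin-D intercalates into DNA, whereas U0126 binds directly to existing MEK protein and needs no new transcription to work. ERK phosphorylation falls within tens of minutes, well before the first two-hour sample, and the RNA-binding proteins through which ERK could regulate decay are already present. Both arms also receive the same actinomycin-D, so its general effects on the neurons are shared. There is no good reason to expect masking.

The straightforward interpretation therefore holds. Slower decay in U0126 indicates stabilisation, faster decay indicates destabilisation, and overlapping curves indicate that bim mRNA lifetime is unchanged within the precision of the three experiments.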